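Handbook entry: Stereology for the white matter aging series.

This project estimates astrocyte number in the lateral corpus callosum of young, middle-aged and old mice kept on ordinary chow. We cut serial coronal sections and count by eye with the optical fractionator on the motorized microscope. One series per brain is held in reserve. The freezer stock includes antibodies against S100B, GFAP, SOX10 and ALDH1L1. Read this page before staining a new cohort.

1. Fix the mediolateral boundaries, and keep any midline counts separate. S100B detects astrocytes unevenly along this tract, and laterally it can leave a third or more of GFAP-positive cells unstained in healthy mice. Unbiased sampling cannot recover cells that the antibody never shows.

2. Stain reserve sections from every age for GFAP, S100B, SOX10 and DAPI. The evidence for the lateral shortfall is narrow and does not establish how it changes with age, so we need our own measurement.

3. Sort SOX10-negative cells into GFAP only (G), S100B only (S) and double-positive (B). The SOX10 channel is needed because some oligodendroglia also contain S100B.

4. Calculate coverage at each age as (S+B)/(G+S+B) for S100B and (G+B)/(G+S+B) for GFAP. Treat these as ceilings, since astrocytes with neither protein are absent from the denominator.

5. Adopt the marker whose coverage stays high and similar across ages. This step matters most, because drifting coverage looks just like cell gain or loss. The crisp cell bodies of S100B do not justify using it where it misses many cells. If neither marker passes, try ALDH1L1 and validate it in this region. Do not carry a choice of GFAP into healthy cortex, where many astrocytes show none.

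6. Match the counting rule to the stain. With GFAP, focus through each DAPI nucleus and require adjoining signal continuous with a soma or emerging processes. The nucleus itself is unstained, and passing fibers can make a neighboring cell look positive.

7. Count blind to age, and check any automation against manual counts in every group. Agreement tests the scoring alone, because observer and software miss the same unlabeled cells.

8. Record the estimate as marker-positive astrocytes, without applying a published correction factor. Confirm age differences with an independent marker before claiming that total number changed, since greater reactivity makes more cells detectable with GFAP.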